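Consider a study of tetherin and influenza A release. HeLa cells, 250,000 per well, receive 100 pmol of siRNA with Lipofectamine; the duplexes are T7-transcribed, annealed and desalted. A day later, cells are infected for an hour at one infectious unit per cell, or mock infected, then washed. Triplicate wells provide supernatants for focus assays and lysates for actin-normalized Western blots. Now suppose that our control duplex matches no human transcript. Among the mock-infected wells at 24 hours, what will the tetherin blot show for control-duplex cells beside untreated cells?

A duplex with no human target should not silence tetherin, but tetherin is strongly interferon-inducible, so it also matters whether the cells sense the transfection.

The lipid itself can stress cells and shift gene expression. On its own, though, it is a weak interferon stimulus, and it is unlikely to change tetherin enough to show clearly on a Western blot.

The way the RNA was made matters much more. T7 polymerase leaves a 5′ triphosphate on its transcripts and can generate longer double-stranded by-products. Annealing and desalting remove neither. Triphosphorylated duplex RNA delivered to the cytoplasm activates RIG-I without needing to match any transcript, and HeLa cells can respond by making type I interferon. Your 100 pmol is roughly 50 to 200 nM in typical well volumes, which is an ample dose, and the roughly 48 hours between transfection and harvest allow plenty of time for tetherin to accumulate.

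I therefore expect more tetherin, relative to actin, in the control-duplex cells than in untreated cells, even without virus. It will probably appear as a stronger glycosylated smear above the basal HeLa signal. Other interferon-induced proteins could also lower influenza yields in the infected wells, so differences from untreated cells could not be assigned to tetherin alone. I would switch to chemically synthesised siRNAs, or remove the triphosphates enzymatically and gel-purify the duplexes. Then check that IFIT1 or phospho-STAT1 stays at the level of untreated and lipid-only wells.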